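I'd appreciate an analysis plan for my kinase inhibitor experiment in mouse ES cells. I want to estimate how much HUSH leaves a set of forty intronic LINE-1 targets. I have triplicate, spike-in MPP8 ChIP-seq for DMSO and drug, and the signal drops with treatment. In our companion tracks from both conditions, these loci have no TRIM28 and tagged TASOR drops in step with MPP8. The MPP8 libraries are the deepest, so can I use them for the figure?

Yes, go ahead with MPP8. It misleads where it also binds independently of HUSH, chiefly at TRIM28-bound LTR elements, where its signal can climb as TASOR is lost. Your loci lack TRIM28 in both conditions and TASOR follows the same course, so MPP8 is a reasonable proxy for this set.

Count reads over the forty loci, apply the spike-in scaling, and calculate log2(drug/DMSO) for each. Test the change across your replicates, plot the distribution, and report the decrease as reduced HUSH occupancy at these targets.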